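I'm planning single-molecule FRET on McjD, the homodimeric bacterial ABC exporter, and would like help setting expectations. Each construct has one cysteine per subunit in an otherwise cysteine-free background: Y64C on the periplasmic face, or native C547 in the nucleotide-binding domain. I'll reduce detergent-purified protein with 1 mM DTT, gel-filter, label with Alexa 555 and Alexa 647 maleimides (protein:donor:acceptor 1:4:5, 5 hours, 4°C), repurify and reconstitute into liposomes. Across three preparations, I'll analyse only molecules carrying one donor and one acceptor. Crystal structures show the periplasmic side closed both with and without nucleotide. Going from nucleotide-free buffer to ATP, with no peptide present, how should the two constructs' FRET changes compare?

The mutations and dyes could impair McjD, but erasing the contrast would require them to block nucleotide-binding domain closure or force the periplasmic gate open in much of the population. Flexibly linked, sulfonated dyes at accessible sites are unlikely to do either, and are more likely to shift absolute efficiencies slightly. Comparing labelled and wild-type ATPase activity, including peptide stimulation, would check this.

Among the handling steps, DTT also consumes maleimide, but gel filtration removes it. Five cold hours near neutral pH should give little lysine labelling, repurification removes free dye, and reconstitution replaces potentially destabilising detergent with lipid. The bilayer does exclude ATP, however, so transporters with their nucleotide-binding domains inside will not respond. Even if half face that way, the shifted population would shrink without changing direction.

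C547 should therefore shift clearly towards higher FRET as ATP brings the nucleotide-binding domains together, possibly leaving some apo-like molecules. Y64C should stay at relatively high FRET with little or no change, because the periplasmic side remains occluded without peptide, consistent with the structures. A flat Y64C response is expected of functional protein, although openings briefer than the time resolution would go unseen.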